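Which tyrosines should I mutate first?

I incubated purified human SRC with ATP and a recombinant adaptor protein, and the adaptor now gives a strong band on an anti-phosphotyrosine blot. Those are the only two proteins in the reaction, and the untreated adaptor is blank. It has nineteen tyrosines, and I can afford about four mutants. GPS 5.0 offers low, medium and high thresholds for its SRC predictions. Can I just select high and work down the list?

Yes, that is a sensible way to get your shortlist.

The high threshold becomes a concern when you use GPS 5.0 to decide which of many tyrosine kinases explains a set of sites. Across the human proteome, tightening from a 15% to a 4% false-positive rate leaves those kinases with more similar substrate sets, including kinases from distant families. In that situation you would measure overlap before choosing a setting.

Your tube contains a single kinase, so attribution is already settled. A tyrosine that also scores well for ten other kinases is still a perfectly good SRC candidate.

Run the adaptor at high stringency, rank its sites by SRC score, and change the best four individually to phenylalanine. If too few pass, fill the remaining places from the medium setting. Repeat the reaction with equal amounts of each mutant, alongside wild-type and no-ATP controls. A partial loss of signal may mean that several sites are used. Since the scores are only predictions, confirm the positions by mass spectrometry if you can.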